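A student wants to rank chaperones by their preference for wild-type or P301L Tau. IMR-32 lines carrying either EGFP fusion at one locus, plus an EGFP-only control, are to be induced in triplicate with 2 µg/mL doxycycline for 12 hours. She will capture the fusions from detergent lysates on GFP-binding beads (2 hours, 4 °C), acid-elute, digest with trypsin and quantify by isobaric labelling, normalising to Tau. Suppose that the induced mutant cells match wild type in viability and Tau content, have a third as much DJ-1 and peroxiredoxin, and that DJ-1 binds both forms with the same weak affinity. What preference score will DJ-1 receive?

The mutant cells contain only a third as much DJ-1, and the binding is weak. When a partner is far from saturating its bait, the amount captured is roughly proportional to its concentration in the lysate. Could normalising to Tau remove this difference? It cannot, because it corrects only for the amount of bait, which is already equal. Matched viability does not help either, and the EGFP-only control measures background binding.

DJ-1 will therefore receive a P301L-to-wild-type ratio of roughly 0.33 (log2 about −1.6), an apparent threefold preference for wild-type Tau, although its true preference is nil. Isobaric ratio compression may bring the value somewhat closer to 1, but the triplicates will reproduce the bias and DJ-1 will be misranked. Any peroxiredoxin recovered is subject to the same effect.

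She should quantify the input lysates too, and divide each Tau-normalised eluate ratio by that protein's input ratio. For DJ-1 this gives about 1. Offering both baits aliquots of one common lysate would test preference directly.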